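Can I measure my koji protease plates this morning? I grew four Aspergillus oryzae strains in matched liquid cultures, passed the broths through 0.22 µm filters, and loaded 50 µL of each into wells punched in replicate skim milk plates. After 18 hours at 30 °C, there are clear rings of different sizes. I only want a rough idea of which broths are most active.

Yes, measure them now. A. oryzae plates can mislead when living mycelium spreads over the clearing as it forms. Such colonies benefit from three days of growth followed by seven at 4 °C, where spreading stops but digestion continues. Your wells contain filtered broth, so nothing is growing over the rings and refrigeration is unnecessary. Subtract the well diameter from each clearing diameter, divide by two, and compare replicate averages at the same incubation time. Check any important difference with a liquid activity assay at your working pH and temperature.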